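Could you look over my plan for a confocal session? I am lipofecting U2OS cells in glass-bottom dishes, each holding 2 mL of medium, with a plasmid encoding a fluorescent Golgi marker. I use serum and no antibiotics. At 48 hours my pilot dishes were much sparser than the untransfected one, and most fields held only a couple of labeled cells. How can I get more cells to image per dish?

Those sparse dishes suggest that lipofection is triggering apoptosis, which can happen even in gentle medium. Confocal fields miss the cells that died and floated away. I would block their caspases, which can increase both survival and the labeled fraction.

Dissolve the pan-caspase inhibitor Q-VD-OPh at 50 mM in DMSO. Twenty minutes before the complexes, add 4 µL to each 2 mL dish, giving 100 µM. Add the complexes to that same medium and leave the inhibitor there until you image at 48 hours. Any medium you swap in before then needs it too.

Evidence covers few cell lines, so first run three dishes with inhibitor and three with 0.2% DMSO, alongside untransfected cells. Combine floating and attached cells from each dish and count those that fluoresce and exclude a viability dye. Try 10 and 30 µM as well, and keep the lowest fully effective dose.

Rescued cells may still be stressed, so check that the Golgi looks normal. Omit the inhibitor if you intend to image a caspase-dependent process.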